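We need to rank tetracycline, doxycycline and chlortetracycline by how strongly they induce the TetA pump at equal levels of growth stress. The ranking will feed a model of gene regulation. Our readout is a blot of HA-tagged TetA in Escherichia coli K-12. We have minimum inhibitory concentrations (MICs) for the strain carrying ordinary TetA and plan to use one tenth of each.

Let K be the MIC without TetA. The native pump multiplies this by R, giving the parent's MIC, P = KR. Tagging divides that by L, giving T = P/L.

A dose of P/10 therefore equals LT/10. Because L might be one for one drug and eight for its analogue, apparently matched doses could represent 10% and 80% of the reporter's MIC, distorting the ranking.

So measure P, T and K together for every drug. If T/K is always well above one, keep the reporter despite any loss, scale doses to T, and confirm comparable stress with growth curves.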